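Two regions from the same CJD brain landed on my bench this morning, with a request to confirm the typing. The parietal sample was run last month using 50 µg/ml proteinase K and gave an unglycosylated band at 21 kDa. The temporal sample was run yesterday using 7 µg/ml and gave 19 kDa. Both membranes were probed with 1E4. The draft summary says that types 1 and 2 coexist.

Bands arise from whatever the enzyme spares and the antibody detects best. After light digestion, 1E4 can highlight a 19 kDa fragment from type 1 or protease-sensitive abnormal PrP, so yesterday's blot establishes no type.

I'll titrate both regions from 0 to 100 µg/ml, adding 3F4 blots. Since the evidence is slim, type 1, type 2 and non-CJD controls will set my reading range, above 25 µg/ml and probably from 50. If 19 kDa gives way to 21, that supports type 1 alone. I'll suspect coexistence only if both bands survive.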